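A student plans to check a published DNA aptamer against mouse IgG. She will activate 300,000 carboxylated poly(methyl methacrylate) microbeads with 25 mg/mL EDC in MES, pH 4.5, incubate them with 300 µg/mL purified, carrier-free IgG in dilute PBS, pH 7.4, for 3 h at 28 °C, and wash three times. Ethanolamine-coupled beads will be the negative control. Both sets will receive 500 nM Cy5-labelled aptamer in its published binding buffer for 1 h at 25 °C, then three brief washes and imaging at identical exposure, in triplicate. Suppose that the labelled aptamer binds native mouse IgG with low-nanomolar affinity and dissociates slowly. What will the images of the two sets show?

The coupling chemistry is the first place where a step could do more than intended. EDC without NHS produces a short-lived active ester, some of which will hydrolyse on transfer to pH 7.4. However, MES and dilute PBS contain no competing amines, the IgG has no carrier protein, and 300 µg/mL is a large excess for so few beads. Even modest coupling, supplemented by adsorption, should give a detectable coat. The IgG is also spared the acidic activation step, and three hours at 28 °C will not unfold it.

Attachment through lysines, or crosslinking by carried-over EDC, could mask the aptamer's site. To abolish the signal, this would have to affect nearly every molecule. IgG has many lysines spread over its surface and attaches in many orientations, so a useful fraction should remain accessible. Removing the EDC solution before adding protein limits crosslinking further.

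Cy5 is somewhat hydrophobic and could stick to the polymer, while EDC can leave positively charged adducts that attract DNA. These effects would have to rival the specific signal to obscure the comparison. That is unlikely, because ethanolamine leaves a hydrophilic surface, remaining carboxylates repel DNA, and the dye is attached to a strongly anionic chain. Tween is not essential for a clear contrast, and the published buffer supplies the ions needed for folding. With low-nanomolar affinity, 500 nM aptamer will nearly saturate accessible sites, and slow dissociation will preserve binding through brief washes.

The IgG beads should therefore show clear Cy5 fluorescence at their surfaces, often appearing as a bright rim when focused at the equator, with some variation between beads. The ethanolamine beads should remain dim, close to background, at the same exposure. This will support binding to immobilized mouse IgG, as intended.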